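Seeing soluble fluorescent protein vanish from unfixed brain sections, one might decide that processing destroys all such fluorescence. The protein probably just leaks out. When fused to a protein that spans the membrane several times, it stays visible through ethanol and xylene.

Similarly, the detergent Empigen removes loose proteins from RNA but spares the exon junction complex, which is fastened around it. In both cases, some losses invite the false inference that everything has gone.

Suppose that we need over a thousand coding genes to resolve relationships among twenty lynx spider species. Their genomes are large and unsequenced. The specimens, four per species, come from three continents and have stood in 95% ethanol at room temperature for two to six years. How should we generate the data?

Here too, a harsh history tempts us to reject a signal unmeasured. Storage is the treatment, and overlapping transcript fragments are what endures, probably through dehydration rather than anchoring, so no special tag is needed. Rejecting them would mean accepting only baited loci or revisiting three continents.

The first attempt should use RNA from the existing spiders, which can supply thousands of shared single-copy genes at about 90% BUSCO recovery. Keep vouchers and pilot a few, including the oldest. Grind each whole over liquid nitrogen, and extract with 900 µl of TRIzol and 8 µl of glycogen. Amplify the cDNA, sequence 250 bp paired ends, and assemble, reserving DNA or fresh collection for persistent failures.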